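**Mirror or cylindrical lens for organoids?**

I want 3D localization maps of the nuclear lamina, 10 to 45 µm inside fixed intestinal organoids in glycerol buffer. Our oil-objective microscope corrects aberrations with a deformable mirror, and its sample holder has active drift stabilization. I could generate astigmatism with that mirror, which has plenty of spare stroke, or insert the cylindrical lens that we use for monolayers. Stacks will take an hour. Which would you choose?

**Best answer**

An hour-long stack makes most people think of drift, but your stabilization covers that.

What separates the options is that one has a fixed strength, while your optical path changes through the specimen. When accumulating aberration erodes the shape cue used to measure height, a strength chosen at the surface becomes inadequate further in.

In glycerol-mounted brain tissue, the higher orders of spherical aberration escape mirror correction and make astigmatic spots too round. I'd suspect this in organoids too, although the size of the effect needs checking. With the lens alone, deep nuclei could break into flattened strips. A fresh calibration would fix the scale but leave z noisy.

Use the mirror, and turn its astigmatism up as you go deeper. Record width difference against z at the coverslip, then simulate spots from 10 to 45 µm with your indices and numerical aperture, keeping the orders that the mirror leaves behind. For each depth, choose the amplitude that reproduces the coverslip curve, and add it after correction. Test this in your deepest nucleus: spots should stretch in perpendicular directions on either side of focus, and stage steps, adjusted for focal shift, should be recovered in z.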